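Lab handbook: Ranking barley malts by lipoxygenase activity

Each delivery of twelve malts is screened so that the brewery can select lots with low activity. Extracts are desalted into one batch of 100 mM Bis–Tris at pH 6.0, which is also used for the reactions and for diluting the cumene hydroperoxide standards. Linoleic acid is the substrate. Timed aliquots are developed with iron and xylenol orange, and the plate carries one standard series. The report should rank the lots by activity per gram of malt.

Separate calibrations are needed when samples differ in buffer or pH, since those differences can alter this assay's response about twofold despite its excess acid. Here, every extract and standard is in the same Bis–Tris at pH 6.0, and every reaction yields linoleic hydroperoxide. One curve is sufficient, so proceed with the usual plate.

1. **Keep to the specified buffer.** Phosphate is an unsuitable replacement because it binds the iron needed for color development.
2. **Mix the reagent fresh, because ferrous iron oxidizes on standing.** It contains 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in nine parts methanol to one part water.
3. **Prepare one blank and one standard series up to about 90 µM.** The response bends at higher concentrations. For weak extracts, use 110 mM acid across the whole plate, which gives greater sensitivity but a limit of roughly 20–35 µM.
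4. **Add 150 µL of reagent to 30 µL of each standard, aliquot and no-enzyme control.** The control accounts for hydroperoxide that the enzyme did not make.
5. **Leave the wells for 15 minutes at room temperature and read at 570 nm.** Equal timing keeps color development comparable.
6. **Divide each control-subtracted absorbance by the single linear slope.** This gives concentration in cumene equivalents on the same scale for all twelve malts.
7. **Check a known linoleic hydroperoxide solution.** Expect it to read somewhat low against cumene standards. If absolute amounts are requested, measure both slopes together and multiply by (cumene slope / product slope). This common factor cannot alter the ranking. If the ultraviolet background permits, absorbance at 234 nm (ε = 25,000 M⁻¹ cm⁻¹) provides an independent check.
8. **Calculate initial rates and rank the lots.** Allow for reaction volume, dilution and the mass extracted, so that each result expresses activity per gram of malt.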